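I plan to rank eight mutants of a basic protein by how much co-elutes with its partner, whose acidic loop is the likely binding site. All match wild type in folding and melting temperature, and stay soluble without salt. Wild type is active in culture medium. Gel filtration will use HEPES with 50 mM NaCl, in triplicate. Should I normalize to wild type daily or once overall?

Misfolding is the usual worry with mutants, but your folding data cover that. I would look instead at whether your reference survives the assay. Treatments can dislodge lightly held material and make it seem naturally missing. Detergent used for staining Toxoplasma cysts, for example, can wash a protein off their edges and mimic relocation.

Your equivalent is salt, screening the charged interface as the column draws the partners apart. Even wild type could read near zero, leaving you dividing by noise and missing important residues.

Normalize daily, but establish a signal first. Activity in medium is compatible with a complex that endures gel filtration at 5 mM NaCl and largely fails at 10 mM. Those figures describe one pair, so pilot wild type, dialyzed and run in 20 mM HEPES, 5 mM NaCl, pH 7.2. Unbound protein may stay on the resin; accept that and quantify only co-eluting bands, against single-protein controls. Check the ranking by thermophoresis in that buffer plus 0.05% Tween 20.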